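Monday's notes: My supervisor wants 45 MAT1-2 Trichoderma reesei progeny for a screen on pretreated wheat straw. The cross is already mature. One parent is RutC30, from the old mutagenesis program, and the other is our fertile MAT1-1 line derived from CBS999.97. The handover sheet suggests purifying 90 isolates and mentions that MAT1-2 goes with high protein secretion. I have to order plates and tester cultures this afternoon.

Ninety assumes even segregation, which I cannot trust with a rearranged, heavily mutagenized parent. Random picks will not restore genotypes that never survive. For this pairing I should expect roughly one MAT1-2 in four, so I need about 180 isolates on average, and I will order extra. The secretion remark describes enrichment above that low share and gives me no reason to order fewer. Evidence for the fraction comes from just one parental pair, so I will type my first 80 isolates regardless of secretion and recalculate the total as 45 divided by their MAT1-2 fraction.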